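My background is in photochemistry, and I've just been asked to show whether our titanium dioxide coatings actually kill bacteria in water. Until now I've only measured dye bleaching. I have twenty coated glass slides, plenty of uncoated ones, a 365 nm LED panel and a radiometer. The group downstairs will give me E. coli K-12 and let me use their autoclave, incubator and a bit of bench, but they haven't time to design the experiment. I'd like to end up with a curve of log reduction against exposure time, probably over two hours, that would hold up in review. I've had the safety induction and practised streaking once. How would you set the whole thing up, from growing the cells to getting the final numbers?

I'd expose a thin film of bacterial suspension on each slide, adapting ISO 27447, and count the survivors. Practise dilution plating first, then use two coated slides to check the timescale.

Grow one colony overnight in LB, shaking at 37 °C. Wash twice in sterile 0.85% saline (5,000 g, five minutes), because broth scavenges radicals. Adjust to OD600 0.1 and dilute tenfold, giving roughly 5 to 10 million cells/mL.

Put each sterilised slide in a Petri dish, raised above damp paper. Add 100 µL and cover with sterile, UV-transparent polypropylene film. Illuminate at about 1 mW/cm², measured through the coverings, keeping slides at room temperature. Reduce this if UV alone kills appreciably.

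Use one slide each at 0, 30, 60, 90 and 120 minutes, plus a 120-minute dark control, all matched with uncoated slides. Three runs from independent cultures use your remaining eighteen.

Vortex each slide and film in 10 mL saline with 0.05% Tween 80. Spread 100 µL of this and two tenfold dilutions on duplicate LB plates, incubate for 24 hours at 37 °C, and count, ideally 30 to 300 colonies.

Traces of peroxide in agar may stop injured survivors from growing, exaggerating the kill. To check whether this matters here, also plate your two pilot samples on LB with filter-sterilised catalase (100 U/mL, added once the agar cools to 45 to 50 °C). If counts rise, use it throughout.

Survivors per slide equal colonies × dilution factor × 100. Plot log10(initial count/survivors) with standard deviations, reporting empty plates as below detection. The reduction beyond the UV-only and dark controls is your photocatalytic effect.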